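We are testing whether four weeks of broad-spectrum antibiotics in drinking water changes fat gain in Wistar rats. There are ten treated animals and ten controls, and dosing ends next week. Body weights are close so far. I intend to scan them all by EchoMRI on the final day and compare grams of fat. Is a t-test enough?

The measurement matters more than the test. Antibiotics enlarge the caecum, and in germ-free mice EchoMRI variably mistakes a large caecum for fat. Subtracting caecal weight cannot repair that reading, while rescanning after removal can distort control values.

Make dissected fat your main endpoint. One person removes and weighs each full caecum. Another, blinded, weighs interscapular brown, inguinal and visceral depots cut to fixed landmarks. Fit depot grams = intercept + treatment effect + slope × caecum-free body mass.

The artefact is unconfirmed in antibiotic-treated rats, so check whether yours scan higher at equal depot weight.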